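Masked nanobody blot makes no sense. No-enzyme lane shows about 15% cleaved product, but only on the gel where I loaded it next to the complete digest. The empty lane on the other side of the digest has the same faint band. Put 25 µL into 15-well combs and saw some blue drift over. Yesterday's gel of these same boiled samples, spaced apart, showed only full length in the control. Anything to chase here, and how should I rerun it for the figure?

That's spillover from the digest lane, so there's nothing to chase. The empty lane has the same band, you saw dye drift, and the same boiled control was clean yesterday.

Rerun those samples at 10 to 12 µL per well, or use a 10-well comb if you need the full volume. Rinse the wells, load slowly with fresh gel-loading tips, and leave a lane of 1× sample buffer between the control and digest. Load the digest last and start the run promptly. If the samples tend to float, bring the glycerol up to about 10%.

Keep both samples on the same blot at one unsaturated exposure, and don't quantify the spillover gel. Yesterday's blot may already do for the figure if it has all the lanes you need.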